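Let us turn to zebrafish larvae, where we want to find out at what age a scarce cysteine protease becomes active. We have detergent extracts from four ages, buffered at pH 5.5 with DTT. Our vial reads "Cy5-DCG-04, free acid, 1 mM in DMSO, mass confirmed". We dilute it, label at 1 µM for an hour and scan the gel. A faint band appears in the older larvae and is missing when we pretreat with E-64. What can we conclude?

You can read that band as an active cysteine protease, detectable in the older larvae. With the standard ethyl ester probe, I would be more wary of a faint signal, since most bands in such extracts can be nonspecific and may hide real ones. We would then hydrolyse it first, for an hour in 10 mM NaOH and 10% DMSO. But look at our vial. It already contains the acid, so base would only risk damaging it. Dilute as usual, load equal protein and compare the competed band across ages.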